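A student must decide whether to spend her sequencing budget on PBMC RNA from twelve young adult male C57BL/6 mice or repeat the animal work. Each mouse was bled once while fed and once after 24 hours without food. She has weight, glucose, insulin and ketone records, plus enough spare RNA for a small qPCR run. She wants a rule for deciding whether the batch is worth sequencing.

The natural first move is to require a rise in PPARα targets, as seen in fasting human PBMCs.

**1. Why could that rule waste good samples?**

The human pattern does not carry over. In mouse PBMCs at 24 hours, Cpt1a and Slc25a20 show no clear rise and Plin2 falls, so a responsive batch could be rejected.

**2. What should justify sequencing instead?**

She should look for group-wide decreases in Srebf1, Insig1 and Scd1, since falling insulin represses the SREBP-1 pathway. With ΔCt as target minus mean reference Ct, 2^−(fasted ΔCt − fed ΔCt) should be below one. Her records should also show reduced glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss.

**3. What should she check before committing the money?**

Findings differ between laboratories, so she should first try a few pairs, confirming that fed expression is high enough to reveal a drop. If the genes stay flat despite physiological fasting, she should investigate baseline feeding, detection limits and cell composition before repeating anything.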